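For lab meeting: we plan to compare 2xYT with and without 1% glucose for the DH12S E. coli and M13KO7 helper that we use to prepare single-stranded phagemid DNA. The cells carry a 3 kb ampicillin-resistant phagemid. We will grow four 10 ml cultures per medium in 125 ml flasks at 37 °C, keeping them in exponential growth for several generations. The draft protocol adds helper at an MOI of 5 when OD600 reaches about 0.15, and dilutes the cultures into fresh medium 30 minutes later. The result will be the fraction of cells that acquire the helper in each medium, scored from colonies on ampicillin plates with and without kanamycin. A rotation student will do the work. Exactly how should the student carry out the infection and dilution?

What could distort a straightforward infection? M13 enters through F pili, which cooling and vigorous mixing can remove. Glucose may itself alter piliation, but that belongs to the effect we want to measure, so temperature and handling must match.

Is the helper stock inert apart from phage? Crude stock may contain kanamycin. Assuming 10⁸ cells/ml, we need 10⁸ × 10 × 5 = 5 × 10⁹ phage, or 50 µl at 10¹¹/ml. Stock containing 70 µg/ml would contribute only 70 × 0.05/10 = 0.35 µg/ml, which is unlikely to matter.

Does dilution end the experiment cleanly? It slows adsorption without removing phage. During further growth, infected cells may divide more slowly and release new helper, so a late count would mix acquisition with growth and spread. Adding kanamycin would be worse, because it would kill the uninfected cells in our denominator.

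Could immediate plating miss recent infections? Yes, because resistance takes time to appear. A short recovery after a large dilution is a reasonable compromise.

What should the student do, then? Grow each culture with ampicillin to OD600 0.15, and add the same helper stock at an MOI of 5, staggering the flasks. Swirl once and leave at 37 °C for 30 minutes with identical slow shaking. Dilute 10 µl into 10 ml of the corresponding prewarmed medium, without kanamycin, and shake for 20 minutes. Immediately make tenfold dilutions and spread 100 µl of the 10- and 100-fold dilutions on both plate types, using the same agar base throughout. Divide the double-resistant count by the ampicillin count for each flask.

How sure am I? I am fairly confident this measures acquisition, but unsure whether glucose will change it. My one precaution is to plate one culture per medium again after 40 minutes of recovery, since a rising fraction would suggest that scoring depends on timing.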